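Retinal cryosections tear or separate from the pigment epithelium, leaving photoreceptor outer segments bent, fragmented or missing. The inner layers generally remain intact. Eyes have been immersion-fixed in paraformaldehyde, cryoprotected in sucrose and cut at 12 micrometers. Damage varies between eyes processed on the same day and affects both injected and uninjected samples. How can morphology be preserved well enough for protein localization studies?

The most likely cause is uneven fixation and mechanical stress at the fragile junction between outer segments and pigment epithelium. Damage in uninjected eyes points to processing. For mouse eyes, I would proceed as follows:

- Enucleate without squeezing, puncture the cornea and immediately immerse in fresh 4% paraformaldehyde. Wait 15 to 30 minutes before removing the cornea and lens, because unfixed retina detaches easily, then fix for another 1 to 2 hours.
- Step through 10%, 20% and 30% sucrose at 4°C, the last overnight, to limit osmotic distortion.
- Infiltrate with equal parts 30% sucrose and OCT for an hour. Embed in OCT without bubbles and freeze in dry ice-cooled isopentane.
- Cut at about minus 20°C with a fresh blade, collect on charged slides and dry for 30 to 60 minutes. Try 16 micrometers if tearing persists.

Pilot this on a few uninjected eyes, inspecting each stage. Detachment before embedding implicates dissection or osmotic stress, holes suggest slow freezing, and tears along the cutting direction implicate sectioning. Loss during staining calls for longer drying and gentler washes.

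If outer segments still fragment, try adding 0.1% glutaraldehyde, then quench autofluorescence with sodium borohydride. For persistent detachment, freeze substitution in methanol with 3% acetic acid followed by paraffin embedding is a good alternative. Recheck your antibodies with either method.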